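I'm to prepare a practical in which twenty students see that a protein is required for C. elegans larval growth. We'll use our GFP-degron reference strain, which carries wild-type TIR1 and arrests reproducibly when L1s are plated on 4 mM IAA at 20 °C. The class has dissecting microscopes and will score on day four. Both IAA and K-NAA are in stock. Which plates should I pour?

Picking a single inducer gives me pause, since one treatment can miss what another reveals. For unknown reasons, a target can arrest on one auxin and reach adulthood on the other, with GFP loss giving no warning. That is why a negative needs testing on each at 4 mM.

To be misled, though, I'd have to be guessing how the target responds to my chosen auxin. This strain's arrest on IAA is established, and I can use the very same conditions, so one auxin will do.

I'll pour 4 mM IAA plates from a 400 mM stock, plus 1% ethanol controls. Synchronized L1s of the strain and its TIR1-only parent will go on both at 20 °C, timed so that the class falls on day four.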